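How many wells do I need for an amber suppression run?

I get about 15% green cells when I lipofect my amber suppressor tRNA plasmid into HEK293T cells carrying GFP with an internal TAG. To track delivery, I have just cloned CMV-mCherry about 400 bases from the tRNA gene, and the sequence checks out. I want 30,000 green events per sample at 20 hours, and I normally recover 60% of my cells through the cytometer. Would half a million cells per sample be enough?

Most people would reuse the 15% and check that mCherry looks good, but that assumes the new cassette leaves the tRNA gene alone. Strong Pol II activity on the same plasmid can suppress Pol III output, leaving severalfold fewer green cells, possibly below 2% at your endpoint. You could still see plenty of red cells, and the few green ones could be as bright as ever.

Your best move is to return to the original tRNA plasmid and supply mCherry on a second one. Check that the original has no other Pol II cassette, such as SV40-neo. If everything must travel together, try a weaker promoter than CMV. I wouldn't bother flipping the insert, since the problem occurs both head to tail and with the genes facing each other.

Before scaling up, transfect five conditions at equal copy numbers, topping up the DNA with promoterless filler. Use tRNA alone, your new construct, the two separate plasmids, mCherry alone, and your new construct with CMV inactivated. The fourth gives you background green signal, and the fifth tells you whether extra length matters without transcription.

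Read them at about 12 hours and again at 20, since the gap can grow. Compare percent green among all live cells, keeping green intensity as a separate measurement.

Then divide the events you want by the product of the positive fraction and recovery. For the combined construct, provisionally budget for a tenfold drop, which is only a safety margin. That gives 30,000 / (0.015 × 0.6), or about 3.3 million cells per sample. Substitute your pilot percentage once you have it.

Support for this effect is narrow, covering readthrough in one cell line, closely spaced promoters and times up to 20 hours. Make sure the two-plasmid well really does match tRNA alone.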